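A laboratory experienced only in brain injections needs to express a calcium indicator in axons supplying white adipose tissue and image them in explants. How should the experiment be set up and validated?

I would inject AAV9 carrying EF1α-driven, axon-targeted GCaMP6s and a red reference into the inguinal pad, using your usual glass pipettes. Avoid the synapsin promoter familiar from brain work, which can miss TH-positive and CGRP-positive axons here. That applies to systemic delivery and varies between labs, so check coverage with your local injections.

Expose the pad through a flank incision, spread 2 to 4 µL at about 10^13 vg/mL over several sites, and wait four weeks. Pilot three mice first. If labelling is sparse or you need defined populations, cross a GCaMP reporter with Dbh-Cre (sympathetic) or Nav1.8-Cre (sensory).

Pin thin, fresh explants under mesh, since fat floats, and perfuse with oxygenated Krebs at 32 to 34 °C. Image axon segments clear of labelled adipocytes at 5 to 10 Hz by confocal or two-photon.

Confirm that electrical stimulation evokes tetrodotoxin-sensitive responses, using vehicle and the red channel to exclude movement, and finish with 50 mM KCl for viability. Afterwards, stain for GFP, TH and CGRP, score the labelled fraction of each class, and check the thoracolumbar ganglia.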